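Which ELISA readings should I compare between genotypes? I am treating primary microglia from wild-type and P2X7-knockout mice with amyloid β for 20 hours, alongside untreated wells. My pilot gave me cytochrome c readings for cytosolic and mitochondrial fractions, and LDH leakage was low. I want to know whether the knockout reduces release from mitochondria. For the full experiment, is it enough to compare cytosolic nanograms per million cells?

**Best answer:** Your genotypes differ in P2X7, which appears to control how much released cytochrome c microglia load into microvesicles. Over 20 hours, wild-type cells may export enough to shrink or reverse the cytosolic difference, even with low LDH. The evidence is limited and semiquantitative, so measure export yourself.

Save every well's medium. At 4°C, spin at 800 × g for 10 minutes and return those cells to the harvest. Pellet vesicles at 10,000 × g for about 30 minutes, lyse them for the ELISA, and probe for mitochondrial contamination.

Base the comparison on the mitochondrial fraction, titrating digitonin for each genotype. Divide its cytochrome c by a treatment-stable marker such as VDAC to get m, then calculate L = 100 × (1 − m_treated/m_untreated) using each genotype's own control. Report wild-type L minus knockout L with a confidence interval across independent preparations.

Finally, check at equal cell equivalents that cytosolic and vesicular gains explain the loss. If they fall short, assay the remaining medium and call L net depletion.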